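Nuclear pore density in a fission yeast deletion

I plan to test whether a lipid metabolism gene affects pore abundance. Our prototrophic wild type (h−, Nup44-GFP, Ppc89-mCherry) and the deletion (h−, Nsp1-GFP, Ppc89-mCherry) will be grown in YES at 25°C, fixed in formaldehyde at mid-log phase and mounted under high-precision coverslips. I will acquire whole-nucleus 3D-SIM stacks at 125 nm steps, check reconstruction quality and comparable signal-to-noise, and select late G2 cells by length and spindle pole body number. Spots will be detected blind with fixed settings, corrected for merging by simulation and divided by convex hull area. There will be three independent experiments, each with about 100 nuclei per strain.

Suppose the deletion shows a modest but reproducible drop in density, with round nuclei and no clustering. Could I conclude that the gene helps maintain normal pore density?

A modest drop in spot density could come from fewer pores or from fewer pores being detected, so I need to separate the two. Cell cycle stage is one concern, since a lipid mutant might divide at a different length, but using spindle pole body number as well as length, and normalising to area, limits that risk. Convex hulls misrepresent folded envelopes, and clustering would undermine the merging correction, but round nuclei with dispersed spots make both unlikely. Medium, temperature and fixation are shared.

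The genotypes trouble me more. The wild type carries Nup44-GFP, while the deletion carries Nsp1-GFP, so the marker changes together with the gene. Both proteins belong to the central channel, but they need not be present in equal numbers per pore, and their fusions may differ in incorporation and background. With fixed detection settings, a dimmer marker loses more pores below threshold. Either tag could also mildly impair its protein and alter the true pore number.

Would the existing checks catch that? Comparable signal-to-noise is reassuring about image quality, but it does not establish that the same fraction of pores is counted. The simulation corrects for neighbours too close to resolve, leaving poorly labelled pores and assembly defects untouched. A marker effect would also recur in all three experiments, producing just the kind of small, reproducible difference described. I cannot confidently predict its direction, so it could be creating the drop or hiding part of a larger one.

I would not yet conclude that the gene helps maintain pore density. I am very sure that this design cannot separate the deletion from the tag, although the phenotype may well be real. My one change is to compare wild type and deletion carrying the same tagged nucleoporin, most simply by building an Nsp1-GFP, Ppc89-mCherry wild type in the same prototrophic background. If the drop persists through the same imaging and analysis, I would consider the conclusion reasonably secure.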